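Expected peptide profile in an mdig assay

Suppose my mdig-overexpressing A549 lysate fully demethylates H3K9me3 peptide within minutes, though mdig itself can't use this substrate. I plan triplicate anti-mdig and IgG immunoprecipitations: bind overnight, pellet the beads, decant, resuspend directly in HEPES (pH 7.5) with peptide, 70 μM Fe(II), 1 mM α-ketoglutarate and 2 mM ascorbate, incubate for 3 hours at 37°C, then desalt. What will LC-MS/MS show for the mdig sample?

The mdig sample will most likely show substantial demethylation, with loss of H3K9me3 and the appearance of H3K9me2 and possibly lower methylation states, each about 14 Da lighter per methyl group removed. The IgG sample should look similar, because the activity will come from other enzymes carried over from the lysate.

A little nonspecific binding might be negligible with well-washed beads, but your protocol has no washes. Decanting leaves lysate between the beads, inside them and on the tube wall, along with any loosely adsorbed proteins. That lysate contains a very active H3K9me3 demethylase, plausibly from the KDM4 family, and your Fe(II), α-ketoglutarate and ascorbate supply just what such enzymes need.

The amounts are enough to matter. If the lysate finishes the reaction in about five minutes, three hours is 36 times longer. As a rough estimate, retaining only 1–3% of that activity could convert anything from a third to nearly all of the peptide. Some activity may be lost overnight, so the exact extent is uncertain, and triplicates will simply reproduce the carryover.

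Wash the beads four or five times with buffer containing about 150–300 mM NaCl and mild detergent, move them to a fresh tube, and rinse in assay buffer. Include a no-enzyme control and confirm by blot that mdig is retained. Once carryover is removed, both mdig and IgG samples should show essentially unchanged H3K9me3 peptide.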